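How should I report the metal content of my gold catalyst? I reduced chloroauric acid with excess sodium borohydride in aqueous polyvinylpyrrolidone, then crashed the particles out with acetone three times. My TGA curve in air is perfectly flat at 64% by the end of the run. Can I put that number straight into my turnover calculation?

Treat 64% as the most gold you could have. Spent borohydride becomes sodium borate, which acetone can crash out alongside your particles on every cycle. It stays behind when the polymer burns, so your curve would flatten either way. Counting it as gold makes your turnover numbers too low.

The best fix is to digest a weighed sample and measure gold by plasma emission spectroscopy. Use aqua regia in a fume hood, because nitric acid alone will not dissolve gold. Multiply your catalyst mass by the measured fraction. If that fraction is below 0.64, check for boron and sodium.

For an interim estimate, run powder diffraction from about 5 to 90° 2θ with copper radiation and refine all phases by the Rietveld method. If you find only gold and the borate tincalconite, with weight fractions G and T, use 0.64 × G / (G + 0.69T). The 0.69 allows for lost hydrate water. This misses amorphous salt.

I am extrapolating from limited evidence on silver, so let your assay decide. To remove salt, dialyze against water and then reassay.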